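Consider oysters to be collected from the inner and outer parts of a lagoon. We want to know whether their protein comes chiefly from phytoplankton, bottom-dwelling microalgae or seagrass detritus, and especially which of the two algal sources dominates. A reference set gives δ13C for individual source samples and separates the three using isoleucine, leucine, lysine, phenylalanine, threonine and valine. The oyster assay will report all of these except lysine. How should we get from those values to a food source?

A quick analysis would attach the accuracy of six amino acids to assignments made with five, and could name an algal source that it cannot reliably recognise. To see what is needed, follow how the values arise.

Write the δ13C of amino acid j in sample i as

x(i,j) = b(i) + f(g,j) + e(i,j),

where b is the sample's carbon baseline, f is the pattern of source g, and e is scatter. Essential amino acids pass into consumers with little isotopic change, so the pattern is what we match.

For a panel P containing k amino acids, define

z(i,j) = x(i,j) − (1/k) Σ x(i,m), summing over m in P.

The baseline cancels, but the result depends on P. Oysters and references must therefore be centred over the same panel. The centred values also sum to zero, so six amino acids give five independent contrasts and five give four. Omit one redundant column after centring when fitting.

For two sources with mean difference d in these contrasts and within-source covariance S, their squared separation is D² = dᵀS⁻¹d. Removing a contrast can lower it slightly or greatly, and differently for each pair. In one phytoplankton library, all groups stay distinct without lysine, but diatoms and prasinophytes overlap without isoleucine. That result cannot clear lysine for omission in our lagoon.

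The procedure follows.

1. Centre the references over six and fit a linear discriminant model.
2. Centre the raw references over the oysters' five and fit another.
3. Cross-validate both and compare errors pair by pair, above all between phytoplankton and bottom-dwelling microalgae. Easily recognised seagrass could hide their confusion in the total.

If the required pairs stay distinct, assign the oysters with the second model. If they overlap, obtain lysine, or compare inner and outer oysters on each of the five centred values and assign no source.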